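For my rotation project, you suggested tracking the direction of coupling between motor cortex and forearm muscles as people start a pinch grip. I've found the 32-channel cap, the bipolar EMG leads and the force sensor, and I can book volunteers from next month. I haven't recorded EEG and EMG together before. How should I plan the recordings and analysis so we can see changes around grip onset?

I'd use a cued ramp-and-hold pinch and track beta coupling (15 to 30 Hz) in both directions. Expect it to drop during movement and return during the hold, which is your positive control.

Aim for 15 to 20 volunteers and 150 trials each, in short blocks: four seconds of rest, a half-second ramp, and three seconds at 10 to 15% of maximum force with visual feedback. Resting muscle gives little signal, so start from a light hold if you want baseline coupling.

Record first dorsal interosseous alongside the forearm flexors and extensors, since hand muscles often couple better. Sample EEG, EMG and force at 2 kHz, ideally on one amplifier, because timing offsets distort direction. Otherwise, share triggers and measure the lag.

Align to EMG onset, remove artefacts, take a Laplacian around C3 for the right hand, and downsample to 250 Hz. Check ordinary coherence first, with and without EMG rectification. Then subtract the trial average and fit Granger models across trials in 300 ms windows with 10 to 15 lags, testing against shuffled trials and time-reversed data. A Kalman model is worth trying if those windows blur the transition. Use the downsampled data for that too, since a Kalman fit to all trials together can overfit at 2 kHz.

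Pilot on two or three labmates this month, with their jaws relaxed. Some healthy people show almost no coherence, so one flat result needn't mean a faulty setup.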